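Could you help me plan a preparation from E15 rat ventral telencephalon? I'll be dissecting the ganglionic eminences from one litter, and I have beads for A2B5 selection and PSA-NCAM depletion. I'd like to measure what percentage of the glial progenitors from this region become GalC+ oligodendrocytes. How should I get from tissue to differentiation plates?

The natural first move is to sort and plate straight into PDGF-AA medium. In the neighbouring dorsal telencephalon, however, that sort yields mostly neurons, because some carry A2B5, and PDGF-AA preserves them. Any such neurons in your wells would pull down the GalC percentage.

Stain a freshly sorted aliquot for βIII-tubulin to learn your ventral fraction's neuronal content. Unless neurons are rare, use selective culture, which also yields glia-producing cells from E15 ventral tissue.

Seed the A2B5+/PSA-NCAM− cells onto fibronectin/laminin in DMEM-F12 plus Bottenstein–Sato additives and 10 ng/mL bFGF. Keep them there for seven days, splitting twice. Then restain, looking for cells that retain A2B5, nestin and Sox2 and lack βIII-tubulin. An additional passage is the first thing to try for lingering neurons.

Replate the selected cells in bFGF for two days, switch to 1 ng/mL PDGF-AA with 49 nM T3 and 45 nM T4, and score GalC+ cells as a percentage of all cells six days later.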